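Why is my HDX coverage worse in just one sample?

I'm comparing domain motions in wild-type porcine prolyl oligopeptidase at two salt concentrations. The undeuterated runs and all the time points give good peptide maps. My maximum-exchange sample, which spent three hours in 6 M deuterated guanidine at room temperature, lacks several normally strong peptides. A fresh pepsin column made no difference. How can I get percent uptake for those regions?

Check whether those peptides contain proline or alanine. Your enzyme can cut itself after these residues even in guanidine, despite preferring short substrates, and that happens before pepsin is involved. The evidence is only qualitative, so test it by remaking the sample with and without a tight-binding active-site inhibitor. Try a 13-fold molar excess for 30 minutes at 25 °C, confirming inhibition before adding guanidine. Normalize rescued peptides to the inhibited sample. Keep the uninhibited one for the catalytic peptide, if it survives, because a covalent inhibitor can hide it.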